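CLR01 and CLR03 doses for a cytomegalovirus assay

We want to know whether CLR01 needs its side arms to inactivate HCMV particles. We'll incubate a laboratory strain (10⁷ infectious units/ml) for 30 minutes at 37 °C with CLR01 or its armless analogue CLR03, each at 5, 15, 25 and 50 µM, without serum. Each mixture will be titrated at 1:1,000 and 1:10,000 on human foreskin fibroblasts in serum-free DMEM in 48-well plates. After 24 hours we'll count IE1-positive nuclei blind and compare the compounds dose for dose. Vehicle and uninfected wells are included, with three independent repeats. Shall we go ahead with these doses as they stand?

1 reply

For this comparison to work, any loss of infectivity has to arise during the incubation with particles. Your highest dose falls to 50 nM at the first dilution and 5 nM at the second. Both are far below the micromolar range in which the tweezer acts, so effects on the fibroblasts or on entry through carryover are implausible.

The dilutions also need to leave something to count. Assuming an inoculum of 100 to 200 µl, vehicle wells receive about 1,000 to 2,000 infectious units at 1:1,000 and 100 to 200 at 1:10,000. Even with incomplete adsorption, that covers both modest inhibition and a fall of tenfold or more. Fibroblasts suit a laboratory strain, and IE1 staining at 24 hours precedes secondary spread.

The less visible issue is what accompanies the virus. An HCMV stock contains dense bodies, noninfectious particles and usually some culture medium, whose lysine and arginine can occupy CLR01's cavity. Free tweezer may therefore be lower than the nominal concentration. However, that binding is modest and rapidly reversible, you are adding no serum, and your tenfold series gives room for some shift in potency. It would matter more if you wanted a potency value transferable between preparations. Here both compounds meet the same stock, and the DMEM on the cells arrives after the treatment is over.

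Finally, CLR03 retains the phosphate-bearing core but lacks the aromatic walls that form the cavity. At equal molarity it matches the charged groups, so it tests whether those alone suffice. Removing the arms also removes hydrophobic surface, which means a difference would not identify the precise binding mechanism. You are only asking whether the arms are needed, though, and CLR03 need not reach an inhibitory dose of its own to answer that over this range.

Yes, run the doses as written. I think it very likely that they will give you an interpretable comparison, and I see no reason to add anything.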